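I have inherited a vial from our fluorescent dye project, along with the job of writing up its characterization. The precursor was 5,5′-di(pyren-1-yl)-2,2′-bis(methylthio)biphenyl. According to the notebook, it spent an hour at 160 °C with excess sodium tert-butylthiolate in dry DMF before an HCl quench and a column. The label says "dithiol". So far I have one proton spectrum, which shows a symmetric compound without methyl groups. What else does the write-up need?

I should get a sulfur count by soft-ionization accurate mass before I copy that label. Under these conditions a 2,2′-bis(methylthio)biaryl can shed one sulfur and close to a dibenzothiophene, so that is my leading candidate. Symmetry and missing methyls would look the same for the dithiol, the cyclic disulfide and the ring-closed compound.

I will subtract three values from the precursor mass: 28.031 for the dithiol, 30.047 for the disulfide and 62.019 for the dibenzothiophene. If the lightest ion might be a fragment, I will also need sulfur analysis.

Meanwhile, I can look for the protons ortho to the central biaryl bond, split by no more than about 2 Hz. Ring closure makes them bay protons, which I would expect around δ 8.6 in CDCl₃ with aryl groups this large. Pyrene signals lie nearby, so I may need two-dimensional spectra to assign them.

There is little precedent for this closure, so I want firm confirmation. I could make a reference from dibenzothiophene by 2,8-dibromination, Miyaura borylation and Suzuki coupling with 1-bromopyrene, then overlay the spectra.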